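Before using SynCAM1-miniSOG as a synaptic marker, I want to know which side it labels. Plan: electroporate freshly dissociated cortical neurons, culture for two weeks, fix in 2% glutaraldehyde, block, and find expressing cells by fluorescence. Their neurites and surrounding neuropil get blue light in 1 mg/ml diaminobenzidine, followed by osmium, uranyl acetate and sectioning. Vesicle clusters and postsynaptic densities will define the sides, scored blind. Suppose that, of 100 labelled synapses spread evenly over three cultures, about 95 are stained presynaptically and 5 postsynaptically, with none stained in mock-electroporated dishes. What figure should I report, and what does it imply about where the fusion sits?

The clean mock dishes tie the stain to the fusion, and blind scoring by ultrastructure identifies the side. Could postsynaptic cells simply have been missed? That would require separate presynaptic and postsynaptic populations, but these neurons were electroporated before forming connections, and each expressing cell grows both an axon and dendrites. Both are illuminated, and working near fluorescent cells should, if anything, favour their dendrites. Sampling is therefore an implausible explanation for a 19-to-1 excess.

Report that 95% of labelled synapses were stained presynaptically (95 of 100 across three cultures, with a rough 95% confidence interval of 89–98%). In these cultures, the fusion sits predominantly in presynaptic terminals.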